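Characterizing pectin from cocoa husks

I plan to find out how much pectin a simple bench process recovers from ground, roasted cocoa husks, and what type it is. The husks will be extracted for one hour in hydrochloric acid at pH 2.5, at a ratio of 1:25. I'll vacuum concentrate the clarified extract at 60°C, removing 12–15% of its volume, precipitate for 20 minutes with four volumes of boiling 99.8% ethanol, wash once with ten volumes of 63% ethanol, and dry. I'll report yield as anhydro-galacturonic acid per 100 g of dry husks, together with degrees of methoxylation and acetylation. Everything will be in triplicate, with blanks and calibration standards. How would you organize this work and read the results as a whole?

Your choice of yield measure matters here, because one wash will probably leave some neutral sugars, polyphenols and minerals in the precipitate. These would inflate a yield based on weight, but you are reporting anhydro-galacturonic acid. Extra inert mass lowers the powder's galacturonic acid percentage while raising its weight, leaving the product unchanged. The ester ratios are similarly protected when expressed per mole of galacturonic acid.

Impurities would therefore have to interfere with the assays themselves. Neutral sugars and roasted pigments can add colour in sulfuric acid, particularly with carbazole, but a sulfamate/m-hydroxydiphenyl assay with a blank for each sample should keep that small. Acetic acid from cocoa fermentation could also mimic acetyl groups, although precipitation, washing and drying should remove most of it. An unsaponified aliquot would reveal any remainder. Neither concern warrants changing the wash.

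I would measure husk moisture first, then take three separate portions through the entire process, fixing and recording the extraction temperature and checking the pH after adding the husks, which will buffer the acid. Weigh each dried precipitate and measure its galacturonic acid, then saponify a portion and measure the released methanol and acetate. Direct measurement is preferable to titration, where other acids and esters can contribute.

Calculate yield as precipitate mass times its anhydro-galacturonic acid fraction, using 176 g/mol, per 100 g of dry husks. Report crude yield and purity alongside it. The degrees of methoxylation and acetylation are moles of methanol and acetate per 100 moles of galacturonic acid. Methoxylation above 50% indicates high-methoxyl pectin, while lower values indicate low-methoxyl pectin, and substantial acetylation suggests weaker gelling. Your plan should give a sound account of the amount and type this process recovers from roasted husks, which will be less than their total pectin content.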